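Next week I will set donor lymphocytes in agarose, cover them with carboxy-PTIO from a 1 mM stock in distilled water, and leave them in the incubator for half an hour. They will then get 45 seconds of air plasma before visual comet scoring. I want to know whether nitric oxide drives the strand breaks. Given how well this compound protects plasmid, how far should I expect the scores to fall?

The natural first move is to compare exposed slides with and without scavenger, expecting a large drop. With your preparation, however, expect about 60% damage whether or not the plasma is on. Applying the scavenger produces that score itself, so the comparison cannot reveal whether nitric oxide matters. Not every lab finds such damage, so check using identically handled, unexposed slides given buffer, water or scavenger. Compare their raw scores without subtracting a baseline. Interpret protection if the scavenger-only slide is clean, and otherwise record nitric oxide's role in these cells as undetermined.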